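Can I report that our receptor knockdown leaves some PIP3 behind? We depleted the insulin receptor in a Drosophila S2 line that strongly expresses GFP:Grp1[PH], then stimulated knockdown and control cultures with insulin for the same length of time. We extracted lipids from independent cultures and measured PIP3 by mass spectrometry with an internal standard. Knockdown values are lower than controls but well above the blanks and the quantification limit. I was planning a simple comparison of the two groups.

Yes, go ahead. Leftover signal is suspect when the readout is the location of abundant Grp1 sensor. In embryos, it can linger at the poles without Torso, possibly on other lipids, which is why those images call for carefully timed ratios in single buds. Your numbers come from mass spectrometry of the lipid itself, so what the sensor binds does not determine what gets counted.

Normalize to the internal standard and the amount of cell material, compare the independent cultures as planned, and report that PIP3 is reduced but still detectable in this line.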